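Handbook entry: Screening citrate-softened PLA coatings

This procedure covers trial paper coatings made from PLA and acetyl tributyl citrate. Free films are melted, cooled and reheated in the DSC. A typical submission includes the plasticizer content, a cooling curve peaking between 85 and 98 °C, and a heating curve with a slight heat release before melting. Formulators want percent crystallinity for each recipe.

1. Obtain diffraction patterns of identically cooled film. PEG can make PLA crystallize as α below 100 °C, where α′ is expected. Whether citrate does so needs checking, because mistaking α for α′ multiplies the answer by about 1.3.
2. Repeat while warming, looking for low-angle α′ shoulders. The heat release signals α′ conversion, but those crystals may have grown during heating.
3. Integrate specific heat above the blend's liquid baseline, starting from the melt. Divide by the actual PLA fraction to exclude plasticizer mass, giving H(T).
4. Match the divisor to the form observed, since their enthalpies differ: Δhα = 45.7 + 0.74T − 0.0011T² J/g (T in °C), while Δhα′ is 24.8 J/g smaller. Report the cooling maximum of H/Δh.
5. If cooling produced α, freeze that fraction, Xα, and add (H − XαΔhα)/Δhα′ for new α′, so each population gets its own enthalpy. After conversion, use H/Δhα.
6. Verify that H matches between runs just above the glass transition, where the crystals are the same. Record the calibration, because alternatives read higher.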